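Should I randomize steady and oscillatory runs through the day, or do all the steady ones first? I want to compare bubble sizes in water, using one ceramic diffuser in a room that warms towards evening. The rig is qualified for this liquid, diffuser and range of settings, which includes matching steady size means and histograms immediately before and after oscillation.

Mixing the order on a single device is risky when one condition alters it for the next, because the controls then absorb some of the treatment. That happens to diffusers in viscous, wetting liquids, where oscillation leaves later steady bubbles smaller, probably by drawing liquid into the pores, and its benefit is underestimated.

For that bias to arise, steady bubbling has to differ according to what preceded it. Your qualification shows that it doesn't, in either mean or distribution, under the very conditions you'll use. The warming room, meanwhile, would confound a morning block with an afternoon one. Go ahead and randomize, matching mean outlet flow as usual.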